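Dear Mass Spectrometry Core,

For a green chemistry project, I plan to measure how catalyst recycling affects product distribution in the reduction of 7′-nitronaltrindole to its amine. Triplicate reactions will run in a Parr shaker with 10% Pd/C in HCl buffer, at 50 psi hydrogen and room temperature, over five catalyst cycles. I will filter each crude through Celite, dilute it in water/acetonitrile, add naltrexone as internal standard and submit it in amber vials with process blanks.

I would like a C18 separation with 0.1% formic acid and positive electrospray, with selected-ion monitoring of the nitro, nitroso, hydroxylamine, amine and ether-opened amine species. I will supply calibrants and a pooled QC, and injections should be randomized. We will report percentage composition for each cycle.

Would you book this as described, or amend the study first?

Selected-ion monitoring sees only the masses we choose, so we should ask what these conditions could make. The protonated nitro, nitroso, hydroxylamine and amine species should appear at nominal m/z 460, 444, 446 and 430, with the ether-opened amine at 432.

The acid keeps the compounds dissolved, but it can also protonate the indole and encourage palladium to hydrogenate it to an indoline. The N-cyclopropylmethyl group offers another possible site, since cyclopropanes can open under hydrogen, although an unactivated one should react slowly at room temperature. Either reaction adds two hydrogens to the amine, giving exactly the formula of the ether-opened product. Even accurate mass would not distinguish them, and a matching retention time could conceal coelution. Further reduction to 434 would go unseen, as would a chloroamine at 464 formed from the hydroxylamine in HCl. As the catalyst ages, these routes could shift, distorting the very trend we want.

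Celite could retain some product, but these protonated amines should wash through reasonably well with ordinary rinsing. Naltrexone has a reducible ketone, but we add it after removing the catalyst. It is also the usual synthetic precursor, though residual amounts should be small in purified substrate. Chloride should elute ahead of the analytes on C18, and the calibrants address unequal electrospray responses. Air can oxidize hydroxylamine to nitroso even in amber vials, but the pooled QC should reveal drift during the queue. None of these justifies redesigning the workup.

I would amend the study before booking the full series. I am sure of the mass overlap, though unsure how much of each side product forms, so the risk is a misassigned and incomplete composition. We should add one scouting experiment on fresh and recycled catalyst crudes, using full-scan acquisition with fragmentation of every 432 peak against an authentic ether-opened standard. We can then set the monitored ions and retention windows from what is actually present and run the rest as described.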